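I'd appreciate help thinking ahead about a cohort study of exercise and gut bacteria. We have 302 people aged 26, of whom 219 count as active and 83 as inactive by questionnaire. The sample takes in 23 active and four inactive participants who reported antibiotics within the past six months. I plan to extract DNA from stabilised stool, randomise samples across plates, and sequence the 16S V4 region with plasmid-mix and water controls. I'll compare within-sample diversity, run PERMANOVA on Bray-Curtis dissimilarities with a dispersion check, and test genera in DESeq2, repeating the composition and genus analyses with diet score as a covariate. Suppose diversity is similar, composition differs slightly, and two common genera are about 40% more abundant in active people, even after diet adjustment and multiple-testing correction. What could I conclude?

Let's put the antibiotic numbers up first: 23 of 219 is 10.5%, and four of 83 is 4.8%. For that six-point gap to create a 40% difference in means, users would need roughly twelve times everyone else's abundance of each genus. That is implausible as an average for two common genera up to six months after treatment. Even complete depletion in users would move the ratio by only about 6%, in the opposite direction. Antibiotics could contribute a little to the slight composition difference, which we can check by rerunning without those 27 people.

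We should also ask whether the genera only appear higher because others fell. DESeq2's normalisation protects against a few taxa shifting, and a broad displacement fits poorly with such similar communities. Still, we have no measure of absolute cell numbers.

Provided the dispersion check is unremarkable, we can conclude that self-reported activity in these 26-year-olds is associated with slightly different composition and about 40% higher relative abundance of two genera, with no detected diversity difference. The association survives adjustment for measured diet, and antibiotic use is unlikely to explain it. As the study is observational, it does not establish that exercise caused the differences.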